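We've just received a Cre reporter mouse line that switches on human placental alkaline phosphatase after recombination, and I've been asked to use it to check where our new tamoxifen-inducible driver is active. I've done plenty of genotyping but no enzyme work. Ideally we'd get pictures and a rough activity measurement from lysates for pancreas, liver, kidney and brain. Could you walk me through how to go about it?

I'd split each organ, staining frozen sections from one half with NBT/BCIP and assaying lysate from the other with pNPP. Both rely on PLAP surviving 65 °C, which inactivates most mouse phosphatase activity.

Start with about three induced Cre-positive reporter mice, plus oil-treated littermates to reveal leakiness and several tamoxifen-treated Cre-negative ones for background in each organ. A common regimen, subject to your animal protocol, is 75 mg/kg intraperitoneally for five days, with collection one to two weeks later. Perfuse with PBS and take the pancreas first, because it digests itself quickly. Snap-freeze the lysate halves.

For pictures:

- Fix in cold 4% paraformaldehyde for two to four hours, sink in 30% sucrose, embed in OCT and cut at 10 to 20 µm.
- Heat slides for 30 minutes in PBS already at 65 °C in a water bath.
- Rinse in 100 mM Tris pH 9.5, 100 mM NaCl and 50 mM magnesium chloride, then add NBT/BCIP in that buffer.
- Develop in the dark alongside controls for 30 minutes to overnight. Stop in PBS with EDTA and use an aqueous mountant.

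For activity:

- Homogenize in ten volumes of Tris-buffered saline with 1% Triton and protease inhibitors. Avoid EDTA, phosphate and phosphatase inhibitors. Extract briefly at room temperature before spinning, since PLAP dissolves poorly in cold Triton.
- Save some supernatant for a BCA assay, heat the rest at 65 °C for 30 minutes and spin again.
- Mix 10 µl, neat and diluted tenfold, with 100 µl of ready-made pNPP solution. Follow absorbance at 405 nm for 30 to 60 minutes at 37 °C.
- Report the linear slope per mg protein, minus the matching Cre-negative value.

Pilot on negative kidney, your toughest background test, and add 1 mM levamisole or heat longer if needed. Kidney lysate can retain high endogenous activity even after an hour at 65 °C and with the inhibitor homoarginine, so check what remains with your strain and assay. Attribute a kidney signal to your driver only if it clearly exceeds the Cre-negative kidneys and the sections agree. If both groups read similarly high, treat it as background and judge kidney by staining.

If lysate signals are too weak, switch to a chemiluminescent SEAP kit. Trust the sections for rare positive cells, which disappear in an organ average.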